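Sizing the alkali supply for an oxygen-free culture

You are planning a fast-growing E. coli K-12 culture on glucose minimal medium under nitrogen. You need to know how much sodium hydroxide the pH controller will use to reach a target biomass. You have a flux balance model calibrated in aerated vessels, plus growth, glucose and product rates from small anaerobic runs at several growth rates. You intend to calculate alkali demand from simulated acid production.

**Likely problem:** Simply switching oxygen off will overstate the acid made per gram of cells. Aerobically fitted ATP maintenance totals about 70 mmol/gDW/h at fast growth, while the anaerobic total stays near 20 across growth rates. The model ferments extra glucose to pay the difference, and at high fixed uptake its growth can be a third to a half too low.

**Fix:** Replace maintenance before sizing anything. With oxygen closed, constrain growth and succinate to each small run's values. Find the total maintenance flux that brings minimum glucose uptake to the measured rate. Fit these totals against growth rate, accepting a flat slope. Overwrite the maintenance lower bound with the intercept and the biomass reaction's maintenance term with the slope, keeping the hydrolysis balanced. Do not add the new total to the old growth-associated cost.

Rerun the model, divide net proton export by growth rate, and multiply by the biomass to be made. This estimates hydroxide demand before allowing for buffering and dissolved carbon dioxide.

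**Check:** Not every lab sees this maintenance pattern. Verify predicted acetate, formate and ethanol against rates excluded from the fit.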